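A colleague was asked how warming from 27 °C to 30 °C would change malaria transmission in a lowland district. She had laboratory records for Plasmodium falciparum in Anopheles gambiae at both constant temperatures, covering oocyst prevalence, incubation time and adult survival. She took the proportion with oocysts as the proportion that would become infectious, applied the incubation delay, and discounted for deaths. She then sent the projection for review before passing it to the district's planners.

The projection needs another factor, because it assumes that every established infection reaches the salivary glands. That is nearly true at 27 °C. Above 28 °C, however, infections increasingly fail after oocysts have formed, and at a constant 30 °C only about one oocyst-positive mosquito in seven ever becomes gland-positive. Her warm scenario therefore contains roughly seven times too many infectious mosquitoes.

She should calculate the infectious fraction of survivors as p(t) = O × C × F(t). Here O is oocyst prevalence, C is the probability of converting from oocyst-positive to gland-positive, and F(t) is the fraction of successful infections mature by day t. She can set C near 1 at 27 °C and near 0.14 at 30 °C, propagate the uncertainty in O and C, and apply mortality separately. Adjusting incubation cannot substitute for this, since timing does not change the plateau.

The hot value rests on thin laboratory evidence. Before advising the district, she should check it in local mosquitoes under realistic daily temperature cycles, dividing plateau sporozoite prevalence by oocyst prevalence.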